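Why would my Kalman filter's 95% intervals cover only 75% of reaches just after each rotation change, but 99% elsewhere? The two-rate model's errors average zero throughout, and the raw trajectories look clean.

Most likely your filter uses constant noise variances, while the real uncertainty jumps after each change. The fitted compromise is then too narrow at transitions and too wide elsewhere, even with a correct mean.

1. Process (planning) noise appears to grow with the fast state's magnitude, which peaks soon after a change. First try giving that state a process variance of q0 + q1(m² + P), where m and P are its predicted mean and variance. Refit all noise terms, since constant-noise fits tend to overstate observation (execution) noise. Scaling by previous error squared is an alternative.
2. Learning rates may be uncertain or differ between people, which matters most when errors are large. Fit them hierarchically and propagate that uncertainty into the intervals.
3. People may briefly try different aims. Let observation noise rise after a change and decay over roughly five to ten trials.

To distinguish these, align standardized innovations on each change and plot them by person. A consistent sign within a person, after flipping for rotation direction, suggests learning rate. Then subtract each person's noise-free model trajectory from their reaches, compute lag-one autocovariance in roughly 21-trial moving windows, and compare the group average with simulations from each model. Extra process noise persists and raises it, while extra execution noise provokes opposite corrections and lowers it. The first rotated reach is a useful control, since its initial direction precedes any feedback about the change.

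Check the fix on held-out participants, scoring transitions and steady periods separately. If coverage remains off, scale the intervals using empirical innovation quantiles binned by trials since the change.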